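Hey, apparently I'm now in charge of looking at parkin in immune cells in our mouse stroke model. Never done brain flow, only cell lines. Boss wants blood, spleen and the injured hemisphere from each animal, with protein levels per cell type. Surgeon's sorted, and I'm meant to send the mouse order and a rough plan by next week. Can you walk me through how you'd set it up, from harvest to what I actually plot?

Start by proving that you can detect parkin by flow, because it is scarce in many immune cells and many antibodies also stain knockouts. Order three Prkn knockouts and three matched wild types now, and make the main order conditional on that pilot. Budget provisionally for eight stroke and eight sham mice per time point, plus about 20% for losses. Day 3 is a good first choice for myeloid infiltration.

1. Titrate two antibodies on wild-type and knockout spleen and brain cells, and confirm by western, for example with PRK8. Include injured tissue before committing, since inflammation raises background.
2. At harvest, collect cardiac blood into EDTA under terminal anaesthesia, remove the spleen, and perfuse with 20 mL cold PBS. Keep the opposite hemisphere for comparison.
3. Mash spleen through a 70 µm strainer, and lyse red cells in spleen and blood.
4. Mince each hemisphere and digest with 1 mg/mL collagenase IV and 0.1 mg/mL DNase I for 30 minutes at 37°C. Strain, spin through 30% Percoll at 700 g for 20 minutes without braking, and discard the myelin on top.
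5. Apply fixable viability dye and Fc block, then CD45, CD11b, Ly6G, Ly6C, CD3, CD19 and P2RY12. Fix in 4% formaldehyde for 15 minutes, permeabilise with saponin, and stain parkin in PE or Alexa Fluor 647.
6. Gate live singlets, then neutrophils, monocytes, T cells, B cells and microglia (CD45 intermediate, CD11b positive). Microglia gain CD45 and lose P2RY12 after stroke, so expect some overlap with macrophages.
7. Plot median parkin fluorescence minus the matching knockout background, with one dot per mouse, by cell type and tissue. Include knockouts, fluorescence-minus-one controls and both groups in each run.

If the knockout stains like wild type, sort the main populations and use a western or capillary immunoassay, pooling brains if necessary. Practise on spare brains first, as myelin removal is where beginners lose most cells.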